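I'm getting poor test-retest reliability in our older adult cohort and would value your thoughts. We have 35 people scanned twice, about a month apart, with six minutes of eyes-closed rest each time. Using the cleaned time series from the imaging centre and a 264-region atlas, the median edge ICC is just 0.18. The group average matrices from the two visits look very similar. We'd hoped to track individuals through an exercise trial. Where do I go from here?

Your likeliest limit is scan length. A median edge ICC of 0.18 is unsurprising with six minutes, and group matrices can agree closely because averaging removes individual noise. I wouldn't track single edges with this protocol.

Work through these in order:

1. Broaden the measure. Average Fisher z values within a few prespecified networks and recompute ICCs with confidence intervals. This usually helps, though perhaps not enough.
2. Check scan length. Correlate each person's matrices from the first and second halves of a run. Poor agreement even within a session points to too little data, while much better agreement than between equal-length segments across visits suggests state or session effects.
3. Check motion and drowsiness. Ask the centre what cleaning was done, and see whether between-visit differences track framewise displacement. Eyes-closed participants often doze.
4. Check coverage, dropping regions with signal dropout or poor alignment from atrophy.

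For the trial, collect 20 to 30 minutes per visit in several runs, with eyes open on a fixation cross. Standardise time of day, caffeine and recent exercise, and pilot this in some of your returners. Two baseline visits would also help.

Individual tracking needs an ICC of roughly 0.8 or better. If you can't approach that, compare trial arms with baseline as a covariate, using your retest data for the power calculation.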